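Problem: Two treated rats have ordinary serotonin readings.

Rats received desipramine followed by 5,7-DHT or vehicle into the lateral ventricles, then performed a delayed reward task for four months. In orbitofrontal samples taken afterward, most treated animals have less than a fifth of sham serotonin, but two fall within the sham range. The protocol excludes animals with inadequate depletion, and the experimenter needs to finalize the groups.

A hasty report that these two rats had simply recovered would risk keeping failed lesions in the treated group. Recovery is expected after infusion directly into orbitofrontal cortex, which largely spares raphe cell bodies and can leave serotonin at sham levels by about three months. That design needs a separate cohort collected during the critical task.

These rats, however, were infused through the ventricles. This route also damages cell bodies, and depletion of about 80% or more can be expected to outlast testing. The terminal assay is suitable, so proceed normally.

1. Check sample labels, tissue weights, peak integration and internal standards for both animals.
2. Rerun retained extract, and measure another forebrain region if available.
3. Review the surgical records for misplaced or blocked injectors.
4. If the readings hold, treat both as unsuccessful lesions and apply the preset exclusion rule, blind to behavior.
5. Compare raw concentrations with shams, including noradrenaline and dopamine for selectivity, and report the exclusions.

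No additional verification cohort is needed.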